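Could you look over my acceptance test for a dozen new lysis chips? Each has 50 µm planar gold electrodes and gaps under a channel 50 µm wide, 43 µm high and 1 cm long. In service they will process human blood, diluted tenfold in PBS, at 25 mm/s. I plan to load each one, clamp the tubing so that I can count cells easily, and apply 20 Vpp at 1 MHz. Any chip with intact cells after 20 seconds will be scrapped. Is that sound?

No, because you could scrap working chips. Motionless red cells can sit unlysed on the electrode centres of a chip that destroys flowing ones. This rests on just a passing observation, but unclamping the tubing costs you little.

Test at 25 mm/s, where 20 Vpp should visibly clear your channel. Run for 10 seconds unpowered and check that whole cells exit. Switch on and film inlet and outlet together. Within about 20 seconds, cells should vanish from the outlet while still entering the inlet. Keep a calibrated outlet sensor reading well below 55 °C, then switch off and see that cells return. Since trapping can mimic lysis, count the effluent and a power-off flush if completeness matters.

On one chip, try several voltages and speeds, cooling between runs. Faster flow needs more voltage, and this shows your margin. You can also check the clamped test there against a 20-second flowing run, with fresh sample and matched voltage and starting temperature.

Base every pass or fail on the run at 25 mm/s.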